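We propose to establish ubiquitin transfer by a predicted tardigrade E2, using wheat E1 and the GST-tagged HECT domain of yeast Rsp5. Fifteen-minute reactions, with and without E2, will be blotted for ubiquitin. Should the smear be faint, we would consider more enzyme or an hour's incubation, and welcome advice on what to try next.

The fallback strengthens a contrast between something and nothing. Such contrasts include whatever the added material does simply by being there. In prime editing, for instance, bringing the DNA-nicking enzyme to a gene can lower its protein output without any edit, inflating apparent efficiency.

Here, more E2 and more time might amplify a noncatalytic effect on Rsp5, making an inactive candidate convincing. This is only a suspicion for Rsp5, but limited evidence shows truncated HUWE1 forming polyubiquitin with an unchargeable E2 variant, despite a clean no-E2 lane.

A stronger E2-dependent smear would therefore not demonstrate transfer. I would next test charging without ligase, looking for an adduct about 8.5 kDa above the E2 that reduction removes. Then prepare the catalytic cysteine-to-alanine mutant, verify that it folds but cannot charge, and include it at equal concentration in every condition tried. Claim transfer only if the wild type charges and the smear needs its cysteine. If both produce smears, try full-length ligase or a compatible RING ligase.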